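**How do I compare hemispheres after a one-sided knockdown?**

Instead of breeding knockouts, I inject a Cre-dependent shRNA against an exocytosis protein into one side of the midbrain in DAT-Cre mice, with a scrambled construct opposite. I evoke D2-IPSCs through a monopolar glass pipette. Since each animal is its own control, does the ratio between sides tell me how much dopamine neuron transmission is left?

**Accepted answer**

Pairing still leaves a bias. A glass electrode also fires norepinephrine axons, which your knockdown spares. Their D2 current is a small share normally but can approach half of a depleted response, inflating your ratio.

On both sides, follow a stable baseline with about eight minutes of 1 µM UK14,304, an α2 agonist that quiets these axons. Check that 1 µM idazoxan restores the response, ruling out rundown. Then divide knockdown by scrambled using only the amplitudes in UK14,304. The share may vary with electrode, so measure yours.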